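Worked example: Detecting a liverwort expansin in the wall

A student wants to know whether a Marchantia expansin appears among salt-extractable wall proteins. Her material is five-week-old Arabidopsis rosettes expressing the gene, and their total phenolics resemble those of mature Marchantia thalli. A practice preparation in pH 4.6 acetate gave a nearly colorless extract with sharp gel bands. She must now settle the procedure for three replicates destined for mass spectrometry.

The choice of buffer depends on how the tissue behaves when broken. Mature Marchantia thalli can become dark brown in acidic buffer even with DTT, and gel filtration cannot clear the products. Such material calls for 10 mM TCEP with 20 mM DTT and PVPP before homogenization.

Here, however, the tissue is Arabidopsis, and it already extracts cleanly. The matching phenolic totals do not matter, because that measurement does not predict browning. The student should use her existing procedure unchanged.

She blends the rosettes in cold acetate with sucrose and protease inhibitors, then sediments the walls through increasing sucrose concentrations. After washing them on fine mesh, she grinds them in liquid nitrogen and lyophilizes the powder. Two rounds of 0.2 M calcium chloride and two of 2 M lithium chloride release the proteins, which she pools and desalts. She checks that the replicates agree on a gel and submits them, making sure that the search database includes the introduced expansin.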